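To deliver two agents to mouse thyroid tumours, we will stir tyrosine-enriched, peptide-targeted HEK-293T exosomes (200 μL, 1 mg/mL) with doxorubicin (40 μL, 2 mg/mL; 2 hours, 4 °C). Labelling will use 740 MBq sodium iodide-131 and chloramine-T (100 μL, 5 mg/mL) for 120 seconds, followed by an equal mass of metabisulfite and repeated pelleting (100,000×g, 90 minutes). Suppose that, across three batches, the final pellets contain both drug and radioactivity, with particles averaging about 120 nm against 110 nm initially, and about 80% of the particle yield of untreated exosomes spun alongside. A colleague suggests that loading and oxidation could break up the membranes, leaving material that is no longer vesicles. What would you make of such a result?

Your colleague's mechanism is possible, since chloramine-T can oxidise membrane proteins and lipids. But your exposure is roughly 5 mM for only two minutes, followed by enough metabisulfite to quench it. That is much more likely to modify protein side chains than to dismantle a bilayer, and stirring with doxorubicin at 4 °C is gentle. Extensive breakup should leave small fragments that pellet poorly, or large clumps, with a marked fall in particle count. You have only a 9% increase in diameter and 80% of the control yield across three batches.

Could aggregates of protein or drug be standing in for vesicles? Sizing alone cannot identify a membrane, and some aggregate could pellet alongside them. To overturn your reading, though, debris would have to reproduce both the original size and most of the particle number every time, which is unlikely.

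I would take this as good evidence that the preparation remains largely vesicular and carries both agents, with a modest processing loss of about 20%. An electron micrograph would give your colleague direct confirmation, and I would expect it to show vesicles. It is reasonable to proceed to your retention and targeting tests.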